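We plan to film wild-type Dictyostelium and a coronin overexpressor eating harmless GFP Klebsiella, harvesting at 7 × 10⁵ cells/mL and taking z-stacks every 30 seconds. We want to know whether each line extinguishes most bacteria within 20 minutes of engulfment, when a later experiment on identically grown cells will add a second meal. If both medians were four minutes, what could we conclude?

Matching times from two quick lines do invite caution, since a control with little time left to shed can conceal an improvement. Sparse wild-type cells take just 3–5 minutes, which is why people seeking faster destruction grow both lines to 2–5 × 10⁶/mL, lengthening the control half-life to about 17 minutes.

That concealment only misleads if you are ranking the lines. You are asking whether each meets a deadline, and an overexpressor with an unseen advantage would still meet it. You could conclude that both extinguish most bacteria in time. Keep your harvest density, and report each line's fraction still fluorescent at 20 minutes.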